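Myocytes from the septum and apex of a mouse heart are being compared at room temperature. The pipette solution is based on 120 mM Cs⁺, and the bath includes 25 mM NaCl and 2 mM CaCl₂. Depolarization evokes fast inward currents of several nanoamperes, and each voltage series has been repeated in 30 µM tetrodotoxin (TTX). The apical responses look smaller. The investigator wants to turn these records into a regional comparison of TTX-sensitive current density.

Begin with what the amplifier sees. A control sweep contains current through Na⁺ channels plus a background of leak, capacitive and other ionic currents. TTX removes nearly all of the channel current. If the background is stable, the difference is

D = I(Na) + I(Ca) + I(Cs).

The Cs⁺ contribution is outward. It becomes a problem when the bath lacks Na⁺, because it then competes with only a tiny Ca²⁺ influx and can obscure it completely. Internal Cs⁺ must then give way to impermeant N-methyl-D-glucamine.

Here there is 25 mM Na⁺ outside. Under the constant-field approximation, the opposing monovalent fluxes have the ratio

Cs⁺ efflux / Na⁺ influx = (P_Cs/P_Na) × ([Cs⁺]in/[Na⁺]out) × exp(FV/RT).

The permeability ratio P_Cs/P_Na is roughly one or two hundredths, the concentration ratio is 120/25, and the exponential is about 0.3 at −30 mV. Cs⁺ thus offsets only a few percent of the Na⁺ influx near the peak of the curve. Ca²⁺ also carries little of the charge, so D is effectively Na⁺ current. The Cs⁺ pipette is appropriate, and the ordinary analysis follows.

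1. Retain cells whose leak and access resistance stayed steady, since the background cancels only if it is unchanged.
2. Confirm adequate voltage control. The error equals current multiplied by uncompensated series resistance, and should be no more than a few millivolts.
3. Check that both regions were recorded with the same solutions, holding potential and pulses, at similar times after break-in.
4. Subtract each TTX sweep from its matching control and measure the inward peak of D.
5. Divide by that cell's capacitance to obtain pA/pF, because larger cells have more membrane.
6. Look over the individual current–voltage curves, then summarize them by region, using additional hearts before generalizing.

If the apical curve remains smaller after these steps, it can be read as a lower Na⁺ current density.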